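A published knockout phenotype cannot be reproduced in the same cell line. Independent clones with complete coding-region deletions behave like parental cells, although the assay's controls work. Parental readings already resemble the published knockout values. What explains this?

Most likely, your parental cells are already in the state that the knockout produced in the original study, leaving nothing further to lose. Sublines drift, and yours may barely express the gene or use its pathway. Wild-type HAP1 cells can lack FASTKD2, for example, though this differs between laboratories, so each stock needs checking. Serum, medium or density could have the same effect. Working controls validate the assay, but do not show that this pathway is active.

Alternatively, the published control may be the outlier, for example an unusual clone or one altered by selection. An off-target effect or truncated protein in their knockout is less likely, since neither readily explains your baseline.

First check that the readings are comparable between laboratories, because arbitrary units and normalised values can match by coincidence. Then test your parent for the target and any paralogues by RT-PCR and blot, alongside an expressing line to distinguish absence from assay failure, and check STR identity and mycoplasma status. The decisive experiment is to run the authors' parent and knockout beside yours, in both media. A difference that follows the cells indicates subline variation, whereas one that follows the medium tells you which conditions to adopt.

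If their cells are unavailable or your parent lacks the protein, try a fresh repository stock and express the gene in your parent and knockouts, comparing with empty vector. A shift towards the published control value supports their conclusion. Failing that, use a line with demonstrable target expression and pathway activity, since more clones from your present stock share its background and are unlikely to help.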